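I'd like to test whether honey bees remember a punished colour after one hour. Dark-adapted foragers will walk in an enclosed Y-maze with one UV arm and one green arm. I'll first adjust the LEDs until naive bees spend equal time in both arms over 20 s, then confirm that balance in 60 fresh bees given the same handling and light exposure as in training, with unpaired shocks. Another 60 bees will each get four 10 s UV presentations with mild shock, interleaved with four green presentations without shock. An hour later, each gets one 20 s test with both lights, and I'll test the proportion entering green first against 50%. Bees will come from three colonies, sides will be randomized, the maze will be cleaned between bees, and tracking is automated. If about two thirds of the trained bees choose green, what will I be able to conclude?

You are balancing the lights on one behaviour and testing memory with another. Time spent over 20 seconds reflects where a bee goes, how long she lingers and whether she turns back. First entry reflects what draws her at the junction. A dark-adapted bee could be pulled towards one light initially, then even out her time as she adapts and explores. Equal time is therefore compatible with two thirds of bees entering green first without any learning.

Much of the rest is sound. Randomizing sides deals with a turning bias, cleaning removes scent marks, automated tracking keeps your expectations out of the scoring, and three colonies make a colony quirk less likely. Shock or light exposure alone might shift colour preference, and your unpaired bees are the right control for that. As planned, though, they only confirm equal time, so they never establish that first entries start at 50%.

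Think about what the numbers would say. Forty of 60 differs from a coin toss, with a p value a little above 0.01. But if the unpaired bees also choose green 40 times, you have no evidence of memory, whereas if they choose it 20 times, you have a large effect. I can't tell you which way that baseline will lean, but I am sure that equal time does not fix it at half. From the planned test, you could conclude only that trained bees tend to enter green first.

Happily, the tracker can already give you what is missing. Test the unpaired bees after the same one-hour delay, interleaved with the trained bees, and make the difference in first entries between the groups your primary result. Since that baseline has its own sampling error, 60 per group would detect two thirds against one half less than half the time, so plan on about 140 per group. If the trained bees choose green clearly more often, you can conclude that pairing UV with shock left a memory lasting an hour.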